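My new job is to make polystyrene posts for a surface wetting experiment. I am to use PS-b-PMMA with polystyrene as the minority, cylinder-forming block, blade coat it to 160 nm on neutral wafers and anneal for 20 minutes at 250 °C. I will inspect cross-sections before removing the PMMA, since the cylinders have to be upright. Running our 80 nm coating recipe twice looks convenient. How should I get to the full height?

I should lay down all 160 nm in one coat. On a neutral surface, these inverse cylinders stand vertically in a single coat and lie flat in two, and the difference survives the anneal I am planning. Doubling the 80 nm recipe would pass a thickness check while leaving me with horizontal rods. That route is the right one for upright PMMA cylinders, but mine are polystyrene. I will adjust concentration and blade speed until one pass measures 160 nm, and write a single coat into the procedure for the posts.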